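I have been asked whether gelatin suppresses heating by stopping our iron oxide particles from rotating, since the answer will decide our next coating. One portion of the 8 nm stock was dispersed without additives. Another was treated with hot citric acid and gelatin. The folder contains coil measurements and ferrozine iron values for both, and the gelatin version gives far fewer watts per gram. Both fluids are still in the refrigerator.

Before discussing rotation, I need to know what those grams contain. Hot citric acid can turn half the iron into complexes and tiny fragments, and gelatin preparations can lose considerably more. The assay counts that iron although it hardly heats. The entire gap could come from the denominator.

I'll freeze a measured volume of each fluid at 250 K and sweep to 5 T. After removing the water and holder background, I'll extend the straight high-field segment back to zero field. That intercept, m₀, gives magnetic oxide concentration as m₀/(σ × aliquot volume). I can take σ as roughly 50 A·m²/kg if microscopy shows that the treated cores are still 7–8 nm.

Then I'll divide each corrected heating power by the magnetic oxide mass in its tube. Ferrozine becomes my check: in the untreated portion, 0.70 times the oxide concentration should match total iron.

If the gap closes within uncertainty, we should address etching. If it survives at matched field and frequency, restricted rotation is one explanation worth testing.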